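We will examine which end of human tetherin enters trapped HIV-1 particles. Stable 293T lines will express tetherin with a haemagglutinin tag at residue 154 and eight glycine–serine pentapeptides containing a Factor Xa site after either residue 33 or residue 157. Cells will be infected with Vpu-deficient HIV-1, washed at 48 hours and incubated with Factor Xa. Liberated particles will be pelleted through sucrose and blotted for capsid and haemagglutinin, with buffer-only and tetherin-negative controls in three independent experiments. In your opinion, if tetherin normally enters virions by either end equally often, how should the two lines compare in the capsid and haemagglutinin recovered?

If I follow a newly made tetherin molecule, its first task is to enter the ER membrane using its single hydrophobic stretch, roughly residues 22–45. It then dimerises, gains a GPI anchor near residue 161 and travels to the surface. I wonder whether the insertions let it complete that journey.

With the linker after residue 157, I expect they do. The tag and linker lie between the coiled coil and the GPI anchor, and tetherin tolerates considerable change in its ectodomain provided both anchors survive. This molecule should trap particles, hold them through the wash and present its site to Factor Xa. Cleavage frees particles in either orientation, but HA stays with the N-terminal portion, so it reports transmembrane anchors embedded in virions.

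Residue 33, however, is in the middle of the transmembrane helix. More than forty mostly polar, flexible residues would split it into two pieces of about a dozen residues, each too short to be a dependable anchor. I expect the protein to be poorly inserted, degraded or left without a proper N-terminal anchor, so virions would escape during the 48 hours and be washed away. Even if one half did anchor it, the site could face the cytoplasm, beyond the protease's reach. Losing this much of the helix's continuity is very likely to matter.

So I would not expect the lines to match, even with equal use of both ends. The 157 line should give protease-dependent capsid and HA, while the 33 line should give little of either above buffer alone, which could be misread as a preference for N-terminal insertion. I would move that linker outside the membrane, to around residue 50, and confirm surface expression and restriction of particle release. With two functional, similarly expressed constructs, I would then expect similar capsid recovery and similar HA per capsid.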